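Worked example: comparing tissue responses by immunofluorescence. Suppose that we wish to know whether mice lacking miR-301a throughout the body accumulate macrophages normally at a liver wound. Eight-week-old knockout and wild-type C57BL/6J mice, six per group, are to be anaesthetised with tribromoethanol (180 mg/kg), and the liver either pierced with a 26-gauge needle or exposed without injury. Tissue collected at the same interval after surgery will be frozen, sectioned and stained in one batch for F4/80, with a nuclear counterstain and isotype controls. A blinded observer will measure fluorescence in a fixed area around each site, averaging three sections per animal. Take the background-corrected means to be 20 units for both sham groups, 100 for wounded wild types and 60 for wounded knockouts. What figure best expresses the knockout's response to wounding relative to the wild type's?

Let's check what else our handling does before we divide anything. Tribromoethanol, normally injected intraperitoneally, can irritate the peritoneum and liver surface, and peritoneal macrophages can enter liver wounds. Opening the abdomen adds further irritation. To explain our gap, these would have to affect the genotypes very differently. Both receive the same treatment and both shams read 20, so we have no sign of that.

The needle also creates dead tissue, which can autofluoresce and bind antibody nonspecifically. That would need to differ by 40 units between genotypes and escape both the isotype controls and background correction, which is unlikely. Freezing and staining are shared across the batch. Finally, F4/80 intensity reflects expression per cell as well as cell number, so we should name our result as F4/80 signal.

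Now we subtract each sham value, since resident Kupffer cells contribute signal without any wound. The wild type rises by 100 − 20 = 80 units, and the knockout by 60 − 20 = 40. The knockout's response is therefore 40/80, or 50% of the wild type's, consistent with reduced macrophage accumulation at this time point. The raw ratio of 60% would count the resident baseline as part of the response.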